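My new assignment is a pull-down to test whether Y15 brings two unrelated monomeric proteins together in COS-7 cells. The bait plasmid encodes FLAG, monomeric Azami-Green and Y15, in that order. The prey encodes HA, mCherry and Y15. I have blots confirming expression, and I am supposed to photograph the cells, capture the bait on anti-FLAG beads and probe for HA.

Both chains end on Y15, where the tag can assemble badly. Beads depend on assembly just as imaging does, so an empty prey lane might only reflect the layout. The HA at the front of the prey doesn't address this, because the tag is still terminal.

I'll rebuild the bait as Y15, glycine linker, Azami-Green, FLAG. The prey will become mCherry, linker, Y15, HA. I won't simply put FLAG behind Y15, since I can't assume it substitutes for HA. The placement advice is thinly tested beyond superfolder GFP, so I'll run the old pair alongside, with matched inputs.

Prey lacking Y15 and prey with a proline in the middle of the tag will show nonspecific binding. I'll also blot the pellet from the clearing spin, because assemblies may sediment before they reach the beads.

Uniform fluorescence in the photographs won't stop me. Visible foci appear to need an oligomeric cargo, and both of mine are monomers. Specific co-precipitation, backed by reduced green anisotropy in bait-only cells, would support assembly without any foci.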